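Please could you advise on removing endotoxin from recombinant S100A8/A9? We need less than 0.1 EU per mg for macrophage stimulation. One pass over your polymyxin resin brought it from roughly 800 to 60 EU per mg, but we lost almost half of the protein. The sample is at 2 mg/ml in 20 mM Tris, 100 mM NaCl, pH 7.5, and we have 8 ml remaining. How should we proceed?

I would switch to Triton X-114 phase separation. You need a further 600-fold reduction, and more polymyxin passes would consume most of your remaining 16 mg.

Try 1 ml first. Add Triton X-114 to 1%, mix for 30 minutes at 4°C, warm to 37°C for 10 minutes, then centrifuge at about 16,000 g for 10 minutes at 25°C. Transfer the upper aqueous phase to a pyrogen-free tube, avoiding the interface. Perform three cycles, then measure protein and endotoxin. Remove residual detergent with adsorbent beads such as Bio-Beads SM-2, since it harms macrophages and can distort the endotoxin assay.

If you must avoid detergent, or the level plateaus, use strong anion exchange on a column cleaned with NaOH. Dilute to about 25 mM NaCl at pH 8, load, and elute with a shallow salt gradient. The protein should elute before most of the endotoxin. Keep buffers calcium-free and use endotoxin-free water throughout.

Your target is demanding and may require both methods. At 1 mg/ml and a tenfold assay dilution, you need a detection limit below 0.01 EU/ml, with a spike recovery control to exclude masking. In the macrophage experiment, include a processed buffer blank and a polymyxin B control, since both S100A8/A9 and endotoxin signal through TLR4.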